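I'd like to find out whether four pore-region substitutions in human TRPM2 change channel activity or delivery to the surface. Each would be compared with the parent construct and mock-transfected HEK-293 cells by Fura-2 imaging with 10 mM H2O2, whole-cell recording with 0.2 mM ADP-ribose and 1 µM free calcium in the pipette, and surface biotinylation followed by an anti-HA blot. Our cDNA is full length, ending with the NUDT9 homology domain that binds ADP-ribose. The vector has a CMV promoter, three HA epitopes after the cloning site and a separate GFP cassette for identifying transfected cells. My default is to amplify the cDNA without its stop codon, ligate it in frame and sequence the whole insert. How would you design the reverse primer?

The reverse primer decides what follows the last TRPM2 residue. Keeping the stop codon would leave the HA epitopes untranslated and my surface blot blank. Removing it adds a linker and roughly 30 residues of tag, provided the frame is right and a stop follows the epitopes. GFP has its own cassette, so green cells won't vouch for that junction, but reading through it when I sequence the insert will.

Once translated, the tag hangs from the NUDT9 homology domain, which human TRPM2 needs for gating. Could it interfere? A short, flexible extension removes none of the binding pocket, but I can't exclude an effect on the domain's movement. That would hit both functional assays, because peroxide acts largely by generating ADP-ribose. Sharing the tag across five constructs wouldn't save the comparison if the parent barely opened, and a normal surface band would give no warning. Since the blot needs only one epitope, I have little reason to hang three from each gating domain.

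Whether three copies really do harm, or one is safe, is beyond what I can predict from the sequence. It has been found experimentally that C-terminal triple HA nearly abolishes human TRPM2's peroxide response and strongly reduces its currents while still allowing surface delivery. A single copy largely restores function, although the evidence is too sparse to call it identical to wild type.

So my reverse primer will read, from 5′ to 3′, six spare bases, a cloning site absent from the insert, and then the reverse complements of a stop codon, one HA sequence encoding YPYDVPDYA, and the last 20 to 25 coding bases without the native stop. The vector's repeats will stay untranslated. Before making the mutants, I'll compare this parent's peroxide response and ADP-ribose current with untagged TRPM2, and confirm that one HA is detectable after biotinylation.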